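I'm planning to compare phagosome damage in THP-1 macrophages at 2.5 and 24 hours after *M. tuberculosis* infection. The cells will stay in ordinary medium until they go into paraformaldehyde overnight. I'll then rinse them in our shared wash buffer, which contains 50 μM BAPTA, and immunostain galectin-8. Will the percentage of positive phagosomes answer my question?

Yes, it will. Galectin-8 becomes misleading when living, Mtb-infected human macrophages are loaded with 50 μM BAPTA-AM, which prevents its recruitment despite ongoing damage. That experiment needs galectin-3 as its damage marker.

Your cells meet BAPTA only after fixation, when recruitment is over and galectin-8 is cross-linked in place. The rinse cannot undo that, and galectin-8 is the more sensitive of the two markers in unchelated cells.

Keep your buffer, image both time points with matching settings, and compare the percentages of galectin-8-positive phagosomes as you intended.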